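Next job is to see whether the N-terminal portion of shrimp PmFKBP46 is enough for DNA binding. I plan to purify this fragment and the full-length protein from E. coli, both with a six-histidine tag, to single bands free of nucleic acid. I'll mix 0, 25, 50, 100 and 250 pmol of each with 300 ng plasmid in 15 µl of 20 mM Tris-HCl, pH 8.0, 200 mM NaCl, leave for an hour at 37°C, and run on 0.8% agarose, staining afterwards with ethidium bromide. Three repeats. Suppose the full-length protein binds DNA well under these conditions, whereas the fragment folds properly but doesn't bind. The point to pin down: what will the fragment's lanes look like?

Plasmid moves through agarose according to its charge, size and shape. Bound protein adds bulk and can mask charge, so the DNA runs slower, smears or stays in the well. Ethidium bromide shows the nucleic acid, so unbound protein is invisible, and these clean preparations will add no bands of their own.

The top dose is about 17 µM protein, or roughly one molecule per two base pairs. Could the histidine tag drag on the DNA at that excess? It would need a substantial positive charge, but histidine is almost entirely uncharged at pH 8.0, and 200 mM NaCl weakens casual electrostatic contacts. The tag should not produce a shift.

The fragment's lanes will therefore look like the zero-protein lane at every dose from 25 to 250 pmol, in all three repeats. There will be the usual supercoiled band and any slower open-circular band, unchanged in position and brightness, with no retention in the wells. Alongside them, full-length protein will increasingly retard the plasmid, showing that the N-terminal portion alone is insufficient under these conditions.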